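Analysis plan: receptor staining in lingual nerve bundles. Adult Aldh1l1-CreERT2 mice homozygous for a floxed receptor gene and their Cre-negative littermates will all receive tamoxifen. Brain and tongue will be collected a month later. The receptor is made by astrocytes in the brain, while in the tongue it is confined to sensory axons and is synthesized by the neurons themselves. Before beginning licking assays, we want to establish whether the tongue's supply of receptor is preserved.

We predict similar tongue staining in both genotypes. A reduction would be expected for a protein supplied by Schwann cells, because this driver can act in those cells in tongue nerves. Here the nerve signal comes from neurons. Deleting the gene in neighboring glia removes none of that supply, so a standard comparison is appropriate.

Sections from both genotypes will be stained together and imaged at fixed settings below saturation. An analyst blind to genotype will outline axons using PGP9.5, measure receptor intensity within the outlines, and subtract local background. Measurements will be averaged to give one value for each animal. We will report the difference between genotypes with its 95% confidence interval and judge it against a margin for meaningful loss chosen before unblinding. Brain sections will be used to confirm that induction worked.

If the interval excludes a meaningful loss, we will conclude that axonal receptor is preserved and proceed to the licking assays. That conclusion will concern receptor abundance and will make no claim about the genotype of the surrounding glia.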